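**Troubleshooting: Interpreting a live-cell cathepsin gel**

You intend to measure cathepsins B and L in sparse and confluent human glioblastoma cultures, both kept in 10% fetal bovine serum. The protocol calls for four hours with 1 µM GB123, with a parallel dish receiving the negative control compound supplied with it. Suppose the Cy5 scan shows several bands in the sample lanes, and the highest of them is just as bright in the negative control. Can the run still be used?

The usual first reaction is to blame swapped or contaminated tubes and repeat everything with fresh aliquots. Check the size of the band before doing that.

If it lies near 66 kDa, it is expected. In these cells, GB123 and its control GB125 both strongly label a protein of that size, which appears to be serum albumin. GB125 carries a nonreactive amide instead of the warhead, yet the label stays through SDS-PAGE. The control lane therefore need not be blank, and this band alone is no sign of a handling error.

Exclude the shared band from every measurement, since counting it overstates activity. Draw separate boxes around cathepsins B and L, well down the gel. To confirm their assignment, pretreat a dish with a cathepsin inhibitor, which abolishes their labeling.

Switching to quenched GB119 leaves only a faint 66 kDa band, but sacrifices most or all of the cathepsin B signal. For this two-enzyme comparison, keep the run and compare sparse with confluent cultures band by band.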